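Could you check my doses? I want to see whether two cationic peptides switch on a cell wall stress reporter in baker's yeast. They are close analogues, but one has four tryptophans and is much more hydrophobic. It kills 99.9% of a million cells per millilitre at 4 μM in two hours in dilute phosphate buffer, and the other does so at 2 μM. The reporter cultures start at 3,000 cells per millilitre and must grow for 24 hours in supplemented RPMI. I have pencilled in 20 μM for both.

Give each peptide its own dose, because 20 μM could stop one culture entirely and barely touch the other. Salt can strip most of the activity from a less hydrophobic peptide while only weakening its tryptophan-rich relative. Your small inoculum and long exposure can cancel that modest loss, so the relative may block growth at its buffer killing concentration.

1. Prepare twofold dilutions of each peptide from about 0.4 to 100 μM, using the reporter experiment's medium, inoculum and duration.
2. Measure XTT reduction and find the IC90, the concentration that lowers metabolic activity by 90%.
3. Dose at one quarter to one half of each IC90, going lower if you need more cells.
4. Before reading the reporter, confirm that treated cultures grew substantially, though less than controls, and that most membranes are intact.

Do not be surprised if the tryptophan-rich peptide ends up below 4 μM while the other needs tens of micromolar. That expectation rests on limited evidence in Candida albicans, so let your own curves decide for baker's yeast.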